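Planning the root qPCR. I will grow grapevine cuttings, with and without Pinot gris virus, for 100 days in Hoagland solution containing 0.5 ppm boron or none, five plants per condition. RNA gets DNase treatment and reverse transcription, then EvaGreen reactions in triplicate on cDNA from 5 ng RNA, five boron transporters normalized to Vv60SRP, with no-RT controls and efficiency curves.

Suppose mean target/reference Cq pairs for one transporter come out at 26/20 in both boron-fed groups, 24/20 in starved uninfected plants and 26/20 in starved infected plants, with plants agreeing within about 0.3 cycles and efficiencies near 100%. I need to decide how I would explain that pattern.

Your target-minus-reference differences are 6 cycles in both fed groups, 4 in starved uninfected plants and 6 in starved infected plants. At near 100% efficiency, that is a fourfold rise with starvation in uninfected roots and none in infected roots. The two-cycle gap is well beyond your 0.3-cycle spread.

The first thing I would question is Vv60SRP, since starvation or infection could alter ribosomal protein expression, and that error would not cancel between groups. But it reads 20 in every group from the same RNA input, and the whole pattern is already there in the raw target values. For the reference to be hiding an induction, starved infected samples would need about fourfold less effective cDNA together with an almost exactly compensating fourfold rise in reference expression. That coincidence is unlikely.

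Infected samples also contain viral RNA, so 5 ng does not represent precisely the same amount of plant RNA. However, the virus would have to make up about three quarters of the total to cost two cycles. That is implausible, and it would delay the reference too, which you don't see.

I would explain the pattern as it reads: boron starvation raises this transporter's transcript about fourfold in uninfected roots, while infected plants show no such increase at day 100, despite having the same baseline when boron is supplied. This is an interaction between infection and boron supply, consistent with infection blocking the normal deficiency response of this gene. The Cq values don't tell you whether the virus interferes with signaling or changes how deficient the roots become, so tissue boron would be the useful next measurement before you claim a mechanism or reduced uptake.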